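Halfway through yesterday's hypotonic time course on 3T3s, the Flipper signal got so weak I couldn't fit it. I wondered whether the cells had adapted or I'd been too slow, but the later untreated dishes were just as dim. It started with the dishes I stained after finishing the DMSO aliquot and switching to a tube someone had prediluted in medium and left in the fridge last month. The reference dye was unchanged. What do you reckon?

It's almost certainly the prediluted tube. Flipper keeps poorly in medium, where it can degrade, aggregate and stick to plastic, so after a month there was probably little usable probe left. The dim untreated dishes argue against adaptation or slow handling, and the steady reference dye clears the microscope.

1. Take a fresh DMSO aliquot, normally 1 mM, and dilute it to 1 µM just before use. Stain for 15 minutes at 37 °C in the same medium as your good dishes, since serum reduces labelling.
2. Check one untreated dish at yesterday's settings before committing to the time course. If the counts are back, bin the fridge tube.
3. If it's still dim, try another stock and stain without serum, or go up to 2 µM. Use the same conditions for every dish afterwards.

Yesterday's early dishes should be usable if they have their own controls. Exclude everything stained from the old tube, because background can bias such weak decays even when binning makes them fit. I'd repeat the whole series with untreated dishes interleaved, so that early and late points share one staining batch.

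Before starting, set aside enough stock for the entire run, and keep the rest at −20 °C in small, tightly capped aliquots in anhydrous DMSO, protected from light.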